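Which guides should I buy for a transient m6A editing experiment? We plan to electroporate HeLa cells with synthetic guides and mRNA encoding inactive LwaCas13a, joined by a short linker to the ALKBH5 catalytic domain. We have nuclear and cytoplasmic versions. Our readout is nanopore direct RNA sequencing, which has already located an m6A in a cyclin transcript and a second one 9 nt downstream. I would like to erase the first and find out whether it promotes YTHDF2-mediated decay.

Make every candidate spacer pair across the methylated adenosine itself. Leaving the base exposed sounds sensible for an enzyme that prefers single-stranded RNA, but this fusion can fail with a guide only 3 nt away. Distances that suit other Cas13 editors do not apply, and changing the delivery or readout gives you no reason to expect longer reach.

1. Number the target adenosine 0. Choose a unique 28-nt window containing it, starting with −14 to +13, and use its reverse complement as the spacer.

2. Buy one or two more covering guides, such as −20 to +7, because the best position within the spacer is unsettled. Add a flanking guide as a likely negative. The sharp boundary rests on a single site, so this checks it on yours.

3. Use the cytoplasmic editor. Either version can demethylate, but the cytoplasmic one is the choice for revealing an effect on YTHDF2-mediated decay.

4. Allow about 24 hours for expression, then compare the modified fraction at position 0 with that in non-targeting controls. Keep the guide that lowers it most, and expect partial removal.

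5. Confirm with SELECT, an elongation and ligation qPCR assay. ΔCt is the site's Ct minus the Ct at an unmethylated position on the same transcript. Subtract the ΔCt of cells without editor to get ΔΔCt. A value of 2^(−ΔΔCt) above 1 means less methylation.

6. Score the +9 site separately, since you cannot assume it is spared. MeRIP would pool the two sites and could understate your edit.

7. Run the chosen guide with the inactive H204A fusion alongside the non-targeting control. The guide covers the place where YTHDF2 binds, so it might displace the reader without any chemistry. In a YTHDF2 RIP, normalise to input and credit demethylation only with the loss beyond that seen with H204A.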